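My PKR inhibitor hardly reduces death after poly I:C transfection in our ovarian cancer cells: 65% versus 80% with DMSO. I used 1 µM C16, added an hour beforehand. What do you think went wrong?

Possibly nothing went wrong, as PKR may account for only part of the killing. Transfected poly I:C also activates MDA5/RIG-I, OAS/RNase L and sometimes TLR3, all of which can drive death without it, depending on the line.

The next possibility is that the stimulus is too strong, since 80% death can mask partial protection. Titrate poly I:C from about 0.01 to 1 µg/ml and aim for 40 to 50% death. Inhibition could also be incomplete, although your dose and timing are reasonable. Keep C16 present throughout and compare 0.25, 0.5, 1 and 2 µM. Include C16 alone and lipid alone, because toxicity from either could hide a rescue.

The quickest check is a blot for phospho-PKR (Thr446), total PKR and phospho-eIF2α at 4 to 6 hours. If C16 suppresses phosphorylation and the cells still die, look at the other pathways. If it doesn't, switch to PKR knockout or knockdown, which you'll want anyway because C16 hits other kinases.

Save RNA from parallel wells, as discrete rRNA cleavage products on a Bioanalyzer point to RNase L. Then deplete MAVS, RNase L and the TLR3 adaptor TRIF, separately and together with PKR. Include TRIF even if naked poly I:C is harmless. In HeLa at least, this endosomal signal turns lethal once translation stalls and the caspase 8 inhibitor cFLIP falls, so it could cooperate with any PKR activity that C16 leaves. A well with 20 to 50 µM zVAD will also tell you whether the death depends on caspases.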